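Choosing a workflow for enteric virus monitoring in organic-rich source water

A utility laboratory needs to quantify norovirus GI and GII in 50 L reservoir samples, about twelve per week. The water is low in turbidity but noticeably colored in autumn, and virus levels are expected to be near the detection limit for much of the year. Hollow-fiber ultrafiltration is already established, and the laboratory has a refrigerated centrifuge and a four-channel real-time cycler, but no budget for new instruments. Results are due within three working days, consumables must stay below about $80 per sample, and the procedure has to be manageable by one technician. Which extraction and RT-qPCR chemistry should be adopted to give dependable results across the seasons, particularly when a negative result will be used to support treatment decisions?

I would use guanidinium lysis and magnetic silica extraction, followed by an inhibitor removal column and an inhibitor-tolerant one-step probe mix. NucliSENS reagents on a manual rack, Zymo OneStep columns and TaqMan Fast Virus 1-Step are a sensible combination. Consumables may approach $80 with the ultrafilter, so get quotes first.

PEG precipitate the ultrafiltrate overnight (10% PEG 8000, 0.3 M NaCl), spin at 10,000 × g for 30 minutes, extract the whole pellet and elute in 50 to 100 µL. Run 5 µL in triplicate 20 µL reactions with the ISO 15216 primers and probes, duplexing GI and GII once you have confirmed that sensitivity holds. This leaves day three for repeats.

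Add a process control such as murine norovirus before filtration, and test each extract with GI and GII RNA spikes, since DNA controls miss RT inhibition and surrogates can understate it. Include blanks and standards. Reasonable starting criteria are a spike delay under two cycles and recovery above 1%. Report negatives with a sample-specific detection limit, and control failures as inconclusive.

Before committing, compare two mixes on low-level spikes in your darkest autumn water, because that ranking varies by source. UltraPlex 1-Step ToughMix is a good second candidate. Humics can survive both cleanup steps, and BSA alone may do little, so also test each mix with T4 gene 32 protein (25 ng/µL final) plus non-acetylated BSA (400 ng/µL). The gene 32 protein probably assists reverse transcription, but the benefit varies between labs and tolerant mixes may gain less, so keep it only if the spike delay shrinks. If inhibition persists, try RNeasy PowerWater extraction, keeping fivefold dilution as a last resort because it raises the detection limit.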